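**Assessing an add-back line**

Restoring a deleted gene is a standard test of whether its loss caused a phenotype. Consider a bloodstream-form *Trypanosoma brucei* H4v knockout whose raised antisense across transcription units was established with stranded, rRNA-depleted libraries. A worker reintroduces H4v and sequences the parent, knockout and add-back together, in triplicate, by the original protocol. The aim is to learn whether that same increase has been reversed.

A rescue experiment normally repeats the assay that defined the phenotype, and that practice is sound here. Library choice becomes a hazard when the form of a defect is unknown. Depleted RNA reveals the unit-wide response to H4v loss but can conceal local peaks, such as those seen in poly(A) RNA after base J loss. Open-ended comparisons consequently require both preparations. In this example, the phenotype is already defined in depleted RNA, so the assay is known to detect it.

Count antisense reads within each unit and express them per million mapped reads. Avoid scaling by total antisense, which would remove the difference under test. Divide the knockout and add-back values by those of the parent, and verify that sense coverage is comparable. Confirm that the knockout reproduces its increase, then test the add-back against it across replicates.

Add-back ratios near 1 indicate rescue, while intermediate ratios suggest partial rescue and warrant checking H4v expression. State the conclusion as applying to the broad antisense increase in rRNA-depleted RNA. No second preparation is required.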